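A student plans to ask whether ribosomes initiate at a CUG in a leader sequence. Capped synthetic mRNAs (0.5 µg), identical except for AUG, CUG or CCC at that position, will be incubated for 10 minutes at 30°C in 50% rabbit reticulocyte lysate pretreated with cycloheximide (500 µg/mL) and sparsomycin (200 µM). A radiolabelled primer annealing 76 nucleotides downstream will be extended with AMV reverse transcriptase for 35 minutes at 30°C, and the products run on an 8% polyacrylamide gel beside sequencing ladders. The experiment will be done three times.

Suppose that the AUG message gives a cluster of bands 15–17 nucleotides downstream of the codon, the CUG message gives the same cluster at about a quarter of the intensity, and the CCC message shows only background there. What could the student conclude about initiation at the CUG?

A ribosome held with a start codon in its P site blocks reverse transcriptase about 15–17 nucleotides downstream, and cycloheximide and sparsomycin keep it there by preventing elongation. Could RNA structure at 30°C cause the same stops? The CCC message has virtually the same sequence and receives the same treatment, so a structural stall should appear there too. It does not, and the CUG bands match the AUG toeprint in position. The student can therefore conclude that ribosomes recognise this CUG as a start codon and assemble initiation complexes on it in reticulocyte lysate, at roughly a quarter of the level seen with AUG in the same context.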